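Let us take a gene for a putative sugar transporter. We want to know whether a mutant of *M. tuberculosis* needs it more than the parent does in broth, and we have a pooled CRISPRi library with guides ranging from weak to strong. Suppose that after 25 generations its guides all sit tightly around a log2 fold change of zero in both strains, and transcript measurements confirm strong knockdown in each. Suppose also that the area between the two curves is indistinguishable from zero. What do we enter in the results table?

We enter it as a non-hit, and I want you to see why we can do that with confidence.

There is a kind of flat curve that should make you distrust area in these screens. It belongs to a gene so sensitive in the parent that even weak guides drop out heavily, and more sensitive again in the mutant. Such a gene can show no dose response, and area can miss it. That is why, across a whole screen, we also compare fitted fitness at zero predicted guide strength and take the candidates from both scores.

So the first thing to ask about any flat curve is how high it lies. Those troublesome curves lie far down the axis, at strong depletion. Ours lie at zero. Cells carrying these guides keep their share of the pool whether or not we add inducer.

Second, ask whether the guides did their job, because guides that fail to repress would also leave the counts unchanged. Here the transcript measurements settle the matter. Expression falls sharply in both strains, and the cells go on growing.

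Third, ask whether the comparison is fair. Both strains are read at 25 generations, so each has had the same opportunity to reveal a cost, and the guides agree closely with one another.

Could the weak end of the curve be hiding anything? Look at it. The weak guides give about zero in the mutant and about zero in the parent, just as the strong guides do. Subtract one from the other and you get the same answer that area gave you.

The ordinary reading is correct: under these conditions, knocking down the transporter costs neither strain anything we can measure. Write down that it shows no differential vulnerability in broth, and go on to the next gene.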